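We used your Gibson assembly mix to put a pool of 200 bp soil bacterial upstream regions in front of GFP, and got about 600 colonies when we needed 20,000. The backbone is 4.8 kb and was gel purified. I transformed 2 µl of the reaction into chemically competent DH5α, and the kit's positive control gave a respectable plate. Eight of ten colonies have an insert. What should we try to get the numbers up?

Switch to electroporation. With a good control and 80% of colonies carrying inserts, transformation is the likeliest limit. Even a whole 20 µl reaction would currently give only about 6,000 colonies.

1. Column purify the assembly, elute in 10 µl of water, and electroporate 2 µl into 25 µl of commercial DH10B-type cells rated around 10^10 cfu/µg (1 mm cuvette, 1.8 kV). Immediately add 1 ml of warm SOC and recover for an hour at 37 °C. Expect a 10- to 100-fold gain, and pool three or four transformations.
2. Check the ratio, since short inserts are vulnerable to the exonuclease. Use 100 ng of backbone and 20 to 25 ng of insert (about fivefold molar excess), with 20 to 30 bp overlaps, for 15 to 30 minutes at 50 °C.
3. If numbers stay low, remake the backbone using blue light and an extra column wash, because UV and residual salts reduce yield.

Transform 10 pg of pUC19 alongside. Poor counts implicate the cells or handling, while good counts with a poor library implicate the DNA. Plate dilutions for counting and spread the rest on large plates, aiming for 25,000 colonies to allow for empty vectors.

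Without an electroporator, pool 10 to 20 transformations of chemically competent cells rated at 10^9 cfu/µg.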